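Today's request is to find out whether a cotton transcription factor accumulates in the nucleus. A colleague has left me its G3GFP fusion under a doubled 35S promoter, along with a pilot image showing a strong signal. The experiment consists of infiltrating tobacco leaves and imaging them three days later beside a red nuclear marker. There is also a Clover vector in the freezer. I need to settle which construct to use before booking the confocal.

I should use the G3GFP fusion as it is. The trouble with this variant arises when stably transformed cotton callus differentiates into somatic embryos. There it turns pale, although Clover and sfGFP remain bright under the same promoter, so early brightness is a poor guide. My experiment ends in tobacco leaves on day three and involves no regeneration. G3GFP is bright in that setting, and swapping tags would only delay the answer. I will infiltrate, include free GFP and empty-vector controls, and score overlap with the nuclear marker.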